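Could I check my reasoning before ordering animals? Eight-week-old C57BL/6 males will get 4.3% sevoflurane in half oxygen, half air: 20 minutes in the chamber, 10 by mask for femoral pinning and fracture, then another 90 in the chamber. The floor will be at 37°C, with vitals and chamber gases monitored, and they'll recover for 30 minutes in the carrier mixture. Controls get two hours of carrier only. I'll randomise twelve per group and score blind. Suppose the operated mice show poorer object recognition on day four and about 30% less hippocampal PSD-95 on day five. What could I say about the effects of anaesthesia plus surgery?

The 4.3% stands out. That's roughly one and a half times the concentration that prevents movement in half of mice, so over two hours their breathing will slow. Could low oxygen or retained carbon dioxide be behind your findings? For hypoxia to leave a deficit four or five days later, it would have to be substantial and sustained. With half oxygen and half air, they're inspiring about 60% oxygen, so ventilation could fall a long way before saturation did, and you're watching vitals. Some carbon dioxide retention is likely, but chamber monitoring will reveal any rebreathing, and a moderate rise clears soon after waking. It's also an ordinary part of being anaesthetised while breathing spontaneously, so it belongs to the treatment you're testing. The warm floor limits hypothermia, and the controls breathe the same carrier. I wouldn't change the design over it.

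So, provided the differences hold up statistically with twelve per group, you could say that this sevoflurane and fracture surgery protocol impaired object recognition on day four and lowered hippocampal PSD-95 by about 30% on day five in young adult males, relative to carrier alone. Randomisation and blind scoring justify the causal wording. The effect belongs to anaesthesia and surgery together, and the PSD-95 fall is consistent with a synaptic contribution to the deficit. Report recognition as a discrimination index alongside total exploration, include the vitals, and go ahead with your order.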